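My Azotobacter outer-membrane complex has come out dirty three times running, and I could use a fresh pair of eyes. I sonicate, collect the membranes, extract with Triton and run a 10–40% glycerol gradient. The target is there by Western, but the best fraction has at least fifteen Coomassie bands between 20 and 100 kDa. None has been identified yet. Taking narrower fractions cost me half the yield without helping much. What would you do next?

I'd stop narrowing the fractions and remove the inner membrane before extracting your complex. Azotobacter is packed with respiratory complexes, which Triton solubilises readily, so these are my leading suspects. Large soluble assemblies such as GroEL and the pyruvate and oxoglutarate dehydrogenases come next, followed by porins carried along in LPS-rich fragments. A glycerol gradient cannot resolve things that sediment together.

First, send the best fraction you already have for mass spectrometry, ideally with one from either side. That will distinguish these possibilities, and some of the fifteen bands may be real subunits. Meanwhile, run Coomassie and Western across the gradient to see which bands follow the target exactly.

For the next prep, add nuclease at lysis, remove debris at 10,000 g and collect membranes at 100,000 g for an hour. Resuspend thoroughly and wash with 0.5 M NaCl to shed soluble proteins and ribosomes. Pre-extract with 2% Triton X-100 and 10 mM magnesium chloride for 30 minutes at room temperature, then pellet again. Magnesium keeps the outer membrane largely insoluble while the inner membrane dissolves. Extract that pellet with 2% Triton and 5 to 10 mM EDTA at pH 8, or try 1% Zwittergent 3-14, adding lysozyme if the target stays behind. Pilot this on a tenth of a prep and blot every supernatant and pellet, since your target already comes out in Triton and might leave early. If it does, separate the membranes without detergent on a 30 to 60% sucrose gradient overnight and take the dense band.

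Then add a step that separates by something other than size. I'd use a Q column at pH 8 with 0.05 to 0.6 M NaCl in 0.03% DDM, which also replaces the UV-absorbing Triton. Finish with your glycerol gradient, keeping detergent in it and pooling generously.

If several major bands prove to be OmpA-like proteins such as OprF or Pal, peptidoglycan fragments may be holding them in large particles. Digest an aliquot of the Triton and EDTA extract, where the wall is exposed, with 0.5 mg/mL lysozyme for 15 minutes at 37 °C, and see whether they move to the top of the gradient.

If it is still dirty, put a Twin-Strep tag on a chromosomal subunit, or capture it with your antibody if that recognises the native protein.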